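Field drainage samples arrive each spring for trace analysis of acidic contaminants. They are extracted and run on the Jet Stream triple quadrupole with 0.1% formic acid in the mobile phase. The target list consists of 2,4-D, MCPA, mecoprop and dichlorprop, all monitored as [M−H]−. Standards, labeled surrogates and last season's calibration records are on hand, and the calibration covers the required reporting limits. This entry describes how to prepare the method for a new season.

The effect of a mobile phase additive depends on the compound class. On a Jet Stream source, most sartans measured as [M+H]+ can respond about ten times more strongly when 1 mM ammonium fluoride replaces 0.1% formic acid. This list contains only phenoxy acid herbicides in negative mode, for which the difference is typically a few tens of percent. Keep formic acid and proceed as usual.

1. Prepare fresh 0.1% formic acid eluents and equilibrate the column. The retention of these acids depends on pH, so consistent preparation keeps them within their acquisition windows.

2. Inject a solvent blank and replicates of a mixed standard. These reveal contamination, drifting retention and unstable areas before any sample is used.

3. Run a calibration series across the expected range. Dilute any extract that exceeds the linear portion, because saturation makes concentrations read low.

4. Find the concentration at which each herbicide's weaker transition has a signal-to-noise ratio of 10. This confirms that the instrument still meets the reporting limits.

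5. Add labeled surrogates to the samples and a procedural blank, then extract them. The surrogates correct for losses during preparation and for suppression in the source.

6. Spike a portion of a representative extract and calculate the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area. Aim for 80–120%, and improve the cleanup or dilute if needed. Clean standards cannot show what dissolved soil material does to ionization.

7. Quantify the batch against the surrogates, with check standards at intervals to reveal drift.

8. Reconsider the additive if sartans join the list, since they would then govern the choice. Their tenfold gain is a planning estimate with limited support, so verify it by comparing mean areas of a dilute standard in both eluents.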